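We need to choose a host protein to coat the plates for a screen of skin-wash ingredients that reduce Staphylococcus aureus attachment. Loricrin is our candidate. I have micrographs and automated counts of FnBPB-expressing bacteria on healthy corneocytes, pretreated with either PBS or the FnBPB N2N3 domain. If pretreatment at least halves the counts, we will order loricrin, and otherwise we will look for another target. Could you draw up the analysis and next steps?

That rule could make you discard a good target. FnBPB's own domain can leave adherence unchanged while producing aggregates, even in zinc-free PBS. It may mask loricrin and simultaneously link to FnBPB on the bacteria.

First, reopen the micrographs and score the share of bacteria in clumps. New clumps with steady totals are no reason to abandon loricrin.

Second, base the purchase on blocking with ClfB N2N3, which also binds loricrin. Divide corneocytes from at least three donors among PBS and 6 µM ClfB, FnBPB, or nonbinding ClfA domain. After 40 minutes at room temperature, wash and add bacteria lacking redundant adhesins for one hour at 37 °C. Include FnBPB-negative bacteria for background. Score totals and clumps blind on ten or more cells per condition, and express each mean as a percentage of that donor's PBS mean.

Third, keep loricrin if ClfB inhibits and ClfA does not. Confirm binding to purified loricrin before ordering in bulk, because ClfB also binds cytokeratin 10. The linking mechanism remains tentative, and selective capture of FnBPB-positive bacteria on domain-coated wells would support it.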